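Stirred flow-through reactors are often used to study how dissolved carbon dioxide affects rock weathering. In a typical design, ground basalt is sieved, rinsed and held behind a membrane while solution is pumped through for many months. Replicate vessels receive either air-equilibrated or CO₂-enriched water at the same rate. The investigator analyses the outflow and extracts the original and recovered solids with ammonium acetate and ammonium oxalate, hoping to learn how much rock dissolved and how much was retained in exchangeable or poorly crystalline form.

Neither reagent is perfectly selective for weathering products. Both also attack primary material, and the size of that contribution changes during a run. Freshly ground basalt, even when carefully rinsed, can yield more than it does after a year or two of reaction. The usual explanation, inferred rather than directly tested, is that flowing water consumes adhering fines and damaged surfaces. Consequently:

Recovered yield − original yield = secondary material gained − initial extractability lost.

One measured difference cannot determine both terms. Subtracting the original solid understates secondary formation and may reverse its sign, while omitting the subtraction counts primary rock as product. A sound analysis proceeds as follows.

1. Extract all solids under identical conditions. Calculate each pool as n = (C − B) × V × M/m, where C and B are the extract and reagent blank molarities, V is the extract volume in litres, M is the dry mass in the reactor and m is the dry mass extracted.

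2. Present original and recovered pools together, named for the reagent used. Describe their difference as a net change in extractability.

3. Base the treatment conclusion on enriched vessels minus air-equilibrated vessels run for the same duration, using replicates to estimate uncertainty. This is the central comparison, because both sets have undergone prolonged leaching. It shows a relative effect and does not quantify absolute precipitation.

4. Obtain minimum release by summing (outlet concentration − inlet concentration) × volume over all sampling intervals. Never add a negative extraction difference, which would cancel dissolution that was actually observed.

5. Examine the outflow for an initial pulse, which suggests removal of highly reactive material. Solids from a spare vessel stopped after the pulse might offer a better baseline, but this is unvalidated and overlooks early precipitates.

6. Inspect grain surfaces and compare extract element ratios with those of the parent minerals and glass. Calculated supersaturation alone is insufficient. Where independent evidence is lacking, state that secondary formation is unresolved and treat the final pools as upper bounds on extractable secondary material.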